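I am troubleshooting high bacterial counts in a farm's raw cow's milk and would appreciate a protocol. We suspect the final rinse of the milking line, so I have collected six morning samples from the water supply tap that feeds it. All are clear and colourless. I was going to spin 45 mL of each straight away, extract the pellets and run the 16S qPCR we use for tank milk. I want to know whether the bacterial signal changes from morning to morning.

Your direct spin is appropriate. The order of operations becomes a concern when the tube holds raw milk, whose casein compacts into a clot with the bacteria. In that case, with proteinase K and DNase host depletion to follow, EDTA belongs in the milk before centrifugation. You sampled the supply water before it entered the line, so it carries no casein and needs no such pretreatment. It also needs no bovine DNA depletion.

1. Shake each chilled bottle and measure out replicate 45 mL portions. Set up equal volumes of DNA-free water as process blanks.
2. Mark the outward side of each tube, since the pellet may be invisible, and centrifuge for 20 minutes at 4 °C and 13,000 × g.
3. Pipette away the liquid until 1 mL remains. Rinse the marked wall with it, transfer it to a small tube, and spin at 16,000 × g for one minute. Save the pellet with about 100 µL of liquid.
4. Incubate in lysis buffer with lysozyme and mutanolysin for 30 minutes, and follow with 30 minutes of proteinase K. Bead-beat, clean the DNA on a column, and use one elution volume throughout.
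5. Amplify all six mornings on one plate alongside standards and blanks. Include diluted templates, because iron and organic matter in farm water can inhibit PCR.
6. Calculate the signal on morning A relative to morning B as (1 + E)^(Ct of B − Ct of A), taking the efficiency E from your standards.

A difference that clearly exceeds the scatter between replicate extractions can be read in the normal way, as a difference in bacterial DNA in the water. If the samples sit near the blanks, collect a larger volume on a 0.2 µm filter and extract that. Plate some fresh water as well before blaming the rinse, because qPCR also counts DNA from dead cells.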